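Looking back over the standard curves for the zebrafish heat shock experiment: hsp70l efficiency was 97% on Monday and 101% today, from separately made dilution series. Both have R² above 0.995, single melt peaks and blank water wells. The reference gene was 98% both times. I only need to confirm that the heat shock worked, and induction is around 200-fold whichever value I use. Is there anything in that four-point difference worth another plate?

No, it isn't worth another plate. Efficiencies of 97% and 101% correspond to slopes of about -3.40 and -3.30, which is ordinary variation between separately made dilution series. Both are comfortably within the usual 90 to 110% range, and your R² values, melt peaks and water wells give no reason for concern.

Efficiency differences do compound over cycles, but across the seven to eight cycles behind a 200-fold induction, four points shifts the estimate by only about 15 to 20%. That cannot change your conclusion that the heat shock worked.

Use each run's own curve, or ordinary ΔΔCq since the target and reference are so closely matched. Record both efficiencies, report roughly 200-fold induction, and carry on with the experiment.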